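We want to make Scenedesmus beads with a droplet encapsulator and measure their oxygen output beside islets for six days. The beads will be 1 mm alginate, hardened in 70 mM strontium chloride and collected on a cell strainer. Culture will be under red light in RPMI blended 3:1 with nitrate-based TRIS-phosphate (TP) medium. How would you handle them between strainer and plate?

That interval decides what newly encapsulated cells meet first after their hardening bath. Going directly into a medium built for other cells can prove fatal days later, however harmless its ingredients seem. If that happened between your strontium and RPMI, you would underestimate how much oxygen the beads can supply.

In printed alginate-methylcellulose, Scenedesmus can die after this transfer, and five minutes in TP first prevents it. The effect is unexplained, and I can only suspect that it extends to beads.

Stand the drained strainer immediately in enough TP to cover every bead, leave it for five minutes, and then plate in the blend. Don't just pour TP through, as rinsing does little for prints. On the first run, check the benefit by comparing photosynthetic yield in soaked, unsoaked and TP-only beads on days one, four and seven.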